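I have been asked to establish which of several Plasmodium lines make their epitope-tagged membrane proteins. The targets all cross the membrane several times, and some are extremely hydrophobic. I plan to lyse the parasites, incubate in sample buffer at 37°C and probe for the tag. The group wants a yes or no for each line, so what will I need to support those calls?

A specific band supports a yes, and those proteins can stay at 37°C. A no takes more work. In Plasmodium lysates, a very hydrophobic protein can be undetectable after 37°C in sample buffer yet show up after incubation at room temperature. Good bands from the other multipass proteins therefore would not justify blaming a construct. I am leaning on bench experience with just one protein, which was not a side-by-side test, but the extra aliquot is cheap and I will run it for every hydrophobic target that comes up blank.

First, I will prepare fresh lysate with protease inhibitors, along with lysate from untagged parasites.

Second, I will digest with DNase I, since DNA makes unheated samples too viscous to load well. Thirty minutes at 37°C is workable, provided I have not yet added sample buffer.

Third, I will add an equal volume of 2X Laemmli buffer: 4% SDS, 20% glycerol, 125 mM Tris-HCl pH 6.8, 10% β-mercaptoethanol and 0.02% bromophenol blue.

Fourth comes the change that matters. The tubes stay at room temperature, with 45 minutes as my starting time.

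Fifth, I will run tagged and untagged samples in adjacent lanes, then transfer and probe normally.

Sixth, I will inspect the whole lane for faint signal that the control lacks. Membrane proteins can run about a fifth below their predicted mass, so I must not crop tightly.

Should the lane remain empty, I will divide one fresh lysate between the two temperatures and load equal amounts on one gel. A repeated advantage for room temperature makes it my condition for that protein, while bands in both mean either will do. Two blanks send me to the transfer, the construct and immunofluorescence.

For the group's table, any hydrophobic target missing at 37°C goes down as pending, and its room-temperature aliquot goes on the next gel.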